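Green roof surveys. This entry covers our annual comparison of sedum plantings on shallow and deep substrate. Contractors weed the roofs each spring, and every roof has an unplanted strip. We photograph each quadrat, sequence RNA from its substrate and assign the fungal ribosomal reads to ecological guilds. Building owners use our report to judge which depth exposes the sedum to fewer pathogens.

Guild totals arise when software matches reads to genera and pools every genus that typically attacks any plant. Parasites of roof moss are therefore added to those of sedum, and one of them can determine the result.

1. Score mosses, liverworts and weeds in every photograph, because weeding leaves potential hosts behind.
2. Divide each taxon's difference in mean share between depths by the guild's difference. This reveals which taxa produce the effect.
3. Confirm those taxa's identities and recorded hosts. Absence from unplanted strips is no substitute, since shelter and moisture differ there.
4. Always recalculate abundance and diversity effects without the top taxon and without specialists on other plants, and show every version. One dominant fungus can shift both the total and its evenness.
5. Discuss risk to sedum only where plausible sedum pathogens respond. Keep those in the conclusion even if one dominates, because relevance depends on the host.
6. Test moss and sedum tissues separately and compare reads with moss cover, because the moss explanation is poorly tested and substrate reads cannot establish infection.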